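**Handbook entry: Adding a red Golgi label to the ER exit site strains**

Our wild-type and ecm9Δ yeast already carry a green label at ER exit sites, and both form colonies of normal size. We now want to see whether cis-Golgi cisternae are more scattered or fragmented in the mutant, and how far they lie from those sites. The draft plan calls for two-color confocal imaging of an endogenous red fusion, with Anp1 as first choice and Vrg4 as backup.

Revise the marker choice before ordering oligos.

1. **Review the mutant's phenotypes.** Ecm9 supports prenylation of the SNARE Ykt6, so trafficking is at issue. Look also for underglycosylation, thin wall mannoprotein, and calcofluor white or zymolyase sensitivity. Colony size does not tell you whether cells can bear a further defect.

2. **Strike Anp1 and Mnn9 from the plan.** Bulky fusions to these wall-building enzyme subunits may yield no ecm9Δ strain, probably through a slight loss of activity. Both also rely on recycling and are scarcer in this mutant's Golgi. Even with a small tag, you could miss nearby cisternae and overestimate distances.

3. **Strike Vrg4 as well.** It provides their GDP-mannose, so it belongs to the pathway you need to avoid.

4. **Begin with Yol107w.** This Golgi membrane protein has the advantage of tolerating C-terminal 3×EGFP in both genotypes. A red fusion is unproven, so test its brightness and its effect on growth. If it disappoints, use green Yol107w and move the exit site label to red.

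5. **Run wild-type and mutant transformations side by side, including SEC7-3×mCherry separately.** That fusion is tolerated and shows whether the procedure worked. Failure confined to the candidate in the mutant suggests a genetic interaction and calls for another marker. Distrust lone colonies, which may contain suppressors or shortened tags.

6. **Verify that the label is cis.** This is not yet established for Yol107w. In strains without the exit site label, compare it with Anp1 in wild type and with late Golgi Sec7 in both genotypes.

7. **Quantify total and punctate signal, then test rescue with ECM9.** Intensities help distinguish marker loss from structural change, and rescue ties the change to the deletion.

Support for this entry is limited to one mutant background. Failed construction does not prove lethality, which requires tetrads from a tagged heterozygous diploid.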